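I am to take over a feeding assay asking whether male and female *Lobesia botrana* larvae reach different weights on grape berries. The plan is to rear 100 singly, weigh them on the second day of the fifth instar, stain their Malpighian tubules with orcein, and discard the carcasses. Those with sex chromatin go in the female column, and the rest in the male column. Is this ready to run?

I keep coming back to "the rest". One of my groups is defined by a missing sign, at an age chosen to suit a different measurement. Whenever a sign can fade as cells mature, the leftover group collects both the individuals that never had it and those that no longer show it.

My male column would be that leftover group. If females are heavier, the misplaced ones would probably pull up the male mean and shrink the difference I am looking for. I can't even assume that they would be a random sample of females, since visibility might track growth.

And this species does lose the sign. Its W body is clear in third instars but tiny or absent in highly polyploid fifth-instar nuclei, so even a beautiful slide with no body won't tell me that I have a male. Nobody knows what proportion of females is missed, which rules out a standard correction.

The plan needs changing, then. Younger larvae would be easier to score, but I need fifth-instar weights. I will weigh each animal, then look for testes or ovaries during the same dissection, before anything is discarded, and assign sex from those. Where I can't identify the gonads, a consistent body across many nuclei will count as female, however small it is, and a negative will go in a third column, marked undetermined.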